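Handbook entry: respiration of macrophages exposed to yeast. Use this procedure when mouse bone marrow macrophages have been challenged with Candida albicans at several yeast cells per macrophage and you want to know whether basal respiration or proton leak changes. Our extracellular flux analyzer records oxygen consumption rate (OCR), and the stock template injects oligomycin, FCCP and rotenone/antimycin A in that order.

Run a pilot that includes wells without FCCP before adopting the template. In macrophages carrying many mycobacteria, FCCP followed by rotenone/antimycin A can inflate the final OCR, so subtracting it understates basal respiration and leak, even to below zero. The evidence is narrow, and you must check whether yeast does the same.

1. Divide every condition, including unchallenged cells, into two sets of at least six wells on one plate. Challenge alone may alter background, so conditions cannot share an estimate.
2. Wash away free yeast and assay the last wash, because microbes consume oxygen too. Washing will not remove the contribution of ingested yeast.
3. Record baseline, then run the stock template on one set. Give the other oligomycin, vehicle and rotenone/antimycin A at identical times. This is the essential step, because it provides a background that FCCP cannot have disturbed.
4. Normalize and plot the traces. The sets should overlap until the second injection, or they are poorly matched. A final OCR above baseline invalidates the usual subtraction.
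5. Compare the final rates. If they agree, the stock analysis is adequate. If the FCCP set ends higher, continue below even when its results are positive, since they are still biased.
6. Average the minimum OCR after rotenone/antimycin A across each condition's vehicle wells to obtain its non-mitochondrial rate, NM.
7. Calculate basal respiration as last baseline OCR minus NM, and leak as the oligomycin minimum minus NM. Leak is part of basal respiration, so it should lie between zero and that value.
8. Calculate ATP-linked respiration as baseline minus the oligomycin minimum. Background cancels here.
9. If you report maximal respiration, calculate it twice, subtracting either the well's own final minimum or NM from the FCCP peak, and state whether the conclusion changes. Background during the peak is unknown, which also makes spare capacity uncertain.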